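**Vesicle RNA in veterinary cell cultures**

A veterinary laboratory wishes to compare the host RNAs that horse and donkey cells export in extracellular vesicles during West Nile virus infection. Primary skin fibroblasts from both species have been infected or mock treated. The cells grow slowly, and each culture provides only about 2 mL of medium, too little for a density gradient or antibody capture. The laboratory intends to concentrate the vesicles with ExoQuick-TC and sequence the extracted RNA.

Direct precipitation recovers virions as well as vesicles, as does ultracentrifugation. Viral genomes then consume sequencing capacity, and any virion-associated host RNA is counted as vesicle cargo. If one species releases more virus, the distortion is also unequal.

The remedy rests on the greater heat sensitivity of the virion. Moderate heat exposes its RNA to a nuclease, whereas RNA within surviving vesicles stays protected. The two must be applied together, since heating alone abolishes detectable infectivity without clearing all viral RNA. Infected and mock media are processed identically.

1. Centrifuge the medium for 1 hour at 5,000 × g and 4°C.
2. Bring the supernatant to 1 U/mL RNase A before warming it. Omit detergent, which would open the vesicles.
3. Heat for 1 hour at 56°C.
4. Pellet denatured serum protein for 15 minutes at 3,000 × g and 4°C.
5. Transfer the supernatant and precipitate with ExoQuick-TC according to its instructions.
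6. Withdraw all liquid and dissolve the pellet immediately in a strong denaturant to disable remaining RNase.

A pilot should precede work on valuable samples. Pellets from untreated, heated and fully treated aliquots are each examined by plaque assay and viral RT-PCR. Both tests should be positive without treatment and negative after full treatment. Normal containment applies until inactivation has been demonstrated.

Vesicle survival is assessed by electron microscopy for intact particles near 100 nm, by RNA-selective staining, and by blots for CD9, CD63 and Hsp70 with antibodies that recognise the equine proteins. Evidence for preservation is only qualitative and comes from a human cell line. Several host RNAs should therefore be measured by RT-qPCR in treated and untreated mock material from each species, although some decline may represent RNA outside vesicles.

The product is a mixed vesicle population whose proteins may no longer be active.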